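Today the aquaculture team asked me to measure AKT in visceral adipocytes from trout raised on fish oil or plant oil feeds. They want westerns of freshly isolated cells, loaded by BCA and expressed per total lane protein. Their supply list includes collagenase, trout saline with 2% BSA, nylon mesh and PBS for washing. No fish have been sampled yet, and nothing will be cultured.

What protein will actually be in my tube? These cells are mostly oil, while 5 µL of that saline carries 100 µg of albumin, enough for ten lanes. My instinct is to add washes, but even several extra rounds can leave BSA behind. I would then load less trout protein than I thought, and the lane stain would hide the shortfall. Worse, AKT runs near 60 kDa, where antibody sticking to albumin could impersonate it. Switching to actin would not remove that band.

So the saline gets made without BSA, including the portion for the collagenase. I will digest, filter, wash the floating cells three times and lyse two parts cells in one part 1% SDS with protease inhibitors. After spinning, I will take the liquid beneath the fat and load about 10 µg.

I cannot assume trout cells will tolerate this, since support for equal yield is sparse. I will divide one fish's fat between the two recipes, compare cell numbers, and see whether any supposed AKT band follows the anti-BSA signal.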